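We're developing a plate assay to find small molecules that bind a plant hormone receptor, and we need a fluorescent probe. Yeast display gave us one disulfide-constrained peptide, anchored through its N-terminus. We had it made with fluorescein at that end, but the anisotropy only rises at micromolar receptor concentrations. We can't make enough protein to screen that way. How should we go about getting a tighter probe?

Order the same peptide unlabelled and with C-terminal fluorescein on a short spacer before selecting again. An end that tolerated the yeast anchor may still be a poor place for a dye, which is chemically quite different. Display of many copies might also have masked an attachment penalty. Your peptide could therefore be nanomolar without its label, though the evidence is too limited to give odds.

Measure the unlabelled form by surface plasmon resonance, since that conserves your receptor and provides the reference affinity. Then titrate receptor into about 1 nM of each conjugate. Fit anisotropy using f = [S − √(S² − 4RL)]/(2L), where f is the fraction bound, R and L are total receptor and probe, and S = R + L + Kd.

If the unlabelled peptide binds tightly, adopt a conjugate whose Kd lies within a few-fold of it. If neither qualifies, try another dye or spacer and remeasure. Return to selection if the unlabelled peptide is weak too, as avidity can let poor binders through.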